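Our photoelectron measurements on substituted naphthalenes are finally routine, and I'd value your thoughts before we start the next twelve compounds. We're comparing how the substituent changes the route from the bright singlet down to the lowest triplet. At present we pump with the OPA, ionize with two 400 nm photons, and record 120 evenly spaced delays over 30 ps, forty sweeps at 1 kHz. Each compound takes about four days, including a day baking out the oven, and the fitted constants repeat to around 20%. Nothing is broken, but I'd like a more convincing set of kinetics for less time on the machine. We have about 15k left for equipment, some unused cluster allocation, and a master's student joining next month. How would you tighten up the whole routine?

I'd spend the money on a single-photon 200 nm probe, provided 6.2 eV is enough. It delivers the same energy without intermediate resonances, which vary with substituent and can distort your comparison. With spare 800 nm light, BBO crystals, mirrors and a small delay line should fit your budget. Start at tens of nanojoules and minimize transmissive optics. Keep 400 nm for any compounds needing better time resolution.

Before ordering optics, have the student calculate singlet, triplet and cation energies and spin-orbit couplings, starting with TDDFT. Ionizing naphthalene's lowest triplet needs about 5.5 eV, and electron-withdrawing groups could put the band out of reach. Ionization also tends to preserve the existing hole, so an intermediate with a deep hole could silently drop out of your kinetics. At each state's geometry, check the gap to the cation with the same hole, especially for triplets lacking a low-lying singlet counterpart. Where it nears or exceeds 6.2 eV, arrange an extreme-ultraviolet probe, or look for extra steps by transient absorption in an alkane with the same pump, expecting different lifetimes.

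Change the delays now, since 250 fs spacing undersamples fast decays. Use about 60 points: five for background, 25 across time zero at roughly 40 fs spacing, and 30 logarithmically spaced to the stage's end, because many naphthalenes take nanoseconds to form triplets. Randomize the order, use magic-angle polarization, and bootstrap your existing sweeps to see whether fifteen would do. If day-to-day scatter dominates, two short runs beat one long one.

Put any remaining money into a second oven or sample cartridge, baked offline, to recover up to a day per compound.

Before starting the twelve, run one familiar compound with both probes, then repeat it periodically as your reference.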